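When we call a marker specific, how many places have we actually looked? Take γGT-Cre, which mouse researchers use to remove genes from the kidney. A limb bone can test clean while the spine has lost the gene too. That may explain malformed vertebrae that would otherwise be put down to kidney trouble.

Or take smooth muscle actin, the classic sign of activated fibroblasts in mammalian hearts. Injure a zebrafish heart surgically, block regeneration with a metalloproteinase inhibitor, and more cells stain, but they lack a fibroblast reporter. Both tools are being trusted beyond the territory surveyed.

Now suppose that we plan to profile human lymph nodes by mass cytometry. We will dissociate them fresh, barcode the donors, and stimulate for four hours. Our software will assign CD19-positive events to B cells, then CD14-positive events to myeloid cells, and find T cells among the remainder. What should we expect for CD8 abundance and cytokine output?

Once again, one label confers identity in a place where others may wear it. CD14 is our actin, and the myeloid bin is our inflated fibroblast count. In human liver, real CD8 T cells can wear CD14, apparently taken from myeloid cells, and they are particularly active cytokine makers. If nodes contain them, CD8 numbers and responses will read low, and myeloid cells will get credit for T cell cytokines. I say "if" because this is another tissue, and even liver findings differ between labs.

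So keep CD14 on its own metal, identify CD3-positive, CD8-positive cells first, and measure their CD14 fraction in a fresh, unstimulated aliquot. Mass cytometry has no light scatter, so gate singlets tightly by DNA and event length, and check by imaging flow cytometry that the double positives are single cells. If they are, count them in your CD8 total and report both subsets.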